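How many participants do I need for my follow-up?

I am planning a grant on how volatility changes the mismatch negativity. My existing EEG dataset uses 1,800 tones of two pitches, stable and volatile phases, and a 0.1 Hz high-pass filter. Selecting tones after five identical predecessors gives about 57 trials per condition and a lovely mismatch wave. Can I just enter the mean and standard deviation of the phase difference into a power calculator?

**Best answer:** Relabel before calculating. In both phases, count pitch changes after at least two identical tones as deviants, and take third tones of runs as standards. Your 57 lightly filtered trials suffice for the wave, but its phase difference has about double the error, inflating your standard deviation and required sample. Two predecessors should give roughly twice the trials, halving measurement variance, although true differences between people remain. Recompute the mean and standard deviation, plan around a cautious effect size, and preregister two as primary, with five as a sensitivity check.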